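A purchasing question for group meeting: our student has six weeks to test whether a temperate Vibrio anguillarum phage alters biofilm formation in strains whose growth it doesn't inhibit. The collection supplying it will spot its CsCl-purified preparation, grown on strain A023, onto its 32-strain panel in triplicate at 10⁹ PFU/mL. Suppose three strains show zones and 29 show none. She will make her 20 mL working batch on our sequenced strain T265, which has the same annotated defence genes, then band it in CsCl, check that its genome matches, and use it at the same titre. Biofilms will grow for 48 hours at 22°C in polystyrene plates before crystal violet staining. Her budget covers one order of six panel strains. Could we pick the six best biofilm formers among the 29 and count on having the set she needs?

The 29 negatives describe phage grown on A023, so the purchase depends on whether phage grown on T265 behaves the same way. Matching the titre removes dose as a difference. CsCl banding, with the usual dialysis, removes most soluble bacteriocins and medium components, and a matching genome largely excludes a host range mutant. Polystyrene and crystal violet affect how biofilm is measured, but are common to treated and untreated wells.

The propagation strain, however, also determines how the phage DNA is methylated. Those marks survive banding, are invisible to an ordinary sequence comparison, and decide whether a recipient's restriction enzymes destroy the incoming genome. Some of the 29 could therefore adsorb the phage perfectly well and show no zone only because DNA made in A023 lacks the right protection. If T265 supplies it, those strains could be killed by her batch.

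Shared annotated defence genes lessen this risk without removing it. Similar restriction and modification genes can differ in specificity or expression, and solitary methyltransferases may not be annotated as defence genes at all. The high spotting titre offers some reassurance, since weak restriction would often still allow clearing, but strong restriction need not. Strains lacking the receptor should remain resistant, yet the spot results do not say which those are. The best biofilm formers might also be close relatives, so several could fail together, leaving growth inhibition confounded with the biofilm effect and no money for replacements.

The six therefore cannot be counted on from this screen. That judgement is fairly firm, although a change in host range remains only a risk. She should make the T265 batch first and send an aliquot for the collection to use in its panel spotting, then order the six best biofilm formers that show no zone with that batch. On arrival, growth curves with and without phage in the biofilm medium at 22°C should confirm that growth is unaffected.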